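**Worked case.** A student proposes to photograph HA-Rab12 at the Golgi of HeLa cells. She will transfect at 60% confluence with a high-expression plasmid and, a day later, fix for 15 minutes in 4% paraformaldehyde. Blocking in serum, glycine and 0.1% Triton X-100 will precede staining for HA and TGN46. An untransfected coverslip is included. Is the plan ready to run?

**Analysis.** Look at the order of operations. The sample is immobilised before anything can leave it, although only part of the target is attached to the structure of interest. Crosslinking is indifferent to whether a molecule was bound or drifting past. Both are kept, both are stained, and no later wash separates them.

The drifting molecules here are surplus Rab12 in the cytosol. Their signal can bury that of the Golgi, making a properly targeted protein appear diffuse. The untransfected control would give no warning, since the haze is authentic HA staining. Nor would moving the tag to the other end remove it.

**Amendment.** The student should add coverslips from which the cytosol is released first. She chills a buffer of 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, and washes the live cells twice. She applies 40 µg/mL digitonin in this buffer for 5 minutes on ice, washes once, incubates for 5 minutes in fivefold buffer, and washes again. Fixation then proceeds as written.

Because laboratories differ in their results, she should keep directly fixed coverslips to check the effect, and extract some cells expressing soluble GFP. Lingering cytoplasmic GFP calls for more digitonin or more time, while detached cells or a distorted Golgi call for less.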